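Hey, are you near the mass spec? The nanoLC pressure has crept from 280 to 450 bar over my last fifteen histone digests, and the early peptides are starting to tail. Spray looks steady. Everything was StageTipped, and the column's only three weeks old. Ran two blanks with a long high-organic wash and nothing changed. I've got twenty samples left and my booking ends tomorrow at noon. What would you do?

I'd suspect a partly blocked column inlet, perhaps from StageTip fines, which organic washes won't remove.

- Depressurize, disconnect the column and run your usual flow. If pressure stays high, replace the blocked upstream line or filter. Test any trap separately and swap it if restricted.
- If it's the column, trim a centimetre off the inlet if it's an unfritted packed capillary, or backflush if the manufacturer allows. Remake the fitting carefully, since dead volume also causes tailing.
- If a standard still tails after an hour's effort, fit a new column. Twenty hour-long runs leave little slack.

Meanwhile, spin the remaining digests at 16,000 g for ten minutes and transfer the supernatants to fresh vials. Rerun one earlier sample for comparison, then queue priority samples first, balanced across groups.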